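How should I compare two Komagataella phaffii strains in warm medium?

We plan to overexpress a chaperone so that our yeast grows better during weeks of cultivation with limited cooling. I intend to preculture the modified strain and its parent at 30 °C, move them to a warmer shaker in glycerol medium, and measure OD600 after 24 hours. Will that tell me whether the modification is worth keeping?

It will tell you about the first warm batch, which can be a poor guide to later ones. In CEN.PK-derived Saccharomyces cerevisiae in YPD at 40 °C, swapping native ERG1 for the Kluyveromyces marxianus version raises 24-hour density detectably only from the third daily passage. A next-day comparison misses that benefit completely. Such a delay is unproven for your species and gene, but serial passaging is the sensible first approach.

Pick a temperature that impairs your parent strain without stopping its growth. Make 30 °C precultures from five separate colonies per strain and start each warm flask at OD600 0.1. At the same hour each day, record the density and reseed fresh medium at 0.1, keeping the test temperature throughout. Treat the parent identically, so that both strains have the same history in the heat.

Compare the strains at each passage with a two-sided Welch's t-test, and plot density against passage number to check when your own cultures level off. Even if the first few days look identical, carry on for about seven passages and judge the chaperone on the stable densities.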